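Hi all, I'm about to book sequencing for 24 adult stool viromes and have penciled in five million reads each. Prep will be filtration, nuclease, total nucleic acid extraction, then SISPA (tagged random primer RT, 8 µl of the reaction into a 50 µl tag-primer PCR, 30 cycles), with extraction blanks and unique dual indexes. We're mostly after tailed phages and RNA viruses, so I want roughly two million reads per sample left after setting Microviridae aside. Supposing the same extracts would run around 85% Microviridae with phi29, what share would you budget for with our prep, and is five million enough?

Your reads will count molecules that acquired the tag at both ends and survived 30 PCR cycles. You want those counts to represent the viruses in the extract. Dropping phi29 removes rolling-circle amplification's preference for small single-stranded circles, but expecting fewer Microviridae also assumes that the other genomes get tagged efficiently.

As written, your only dedicated tagging step is reverse transcription. Reverse transcriptase extends primers on single-stranded DNA as well as RNA, so Microviridae genomes are available templates. Tailed phage DNA is double-stranded and will mostly stay paired through a typical 65 °C primer annealing step. I see no high-temperature denaturation followed by Klenow extension to bring it in. The nuclease will not remove Microviridae, since their capsids protect them, and blanks and dual indexes address contamination and misassignment without changing this bias.

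Could the PCR rescue the tailed phages? Transferring 8 µl into 50 carries over tagged random primer at about a sixth of its original concentration. Once the DNA melts, that primer can tag it, so I would expect some tailed phage reads. However, those templates need two random priming events under unfavorable PCR conditions, whereas Microviridae copies arrive with one tag already attached. RNA viruses share that head start and could dominate some samples, particularly those rich in dietary plant viruses, but I would not count on that across 24 adults.

Your prep therefore risks favoring Microviridae too, though findings on this vary from lab to lab, and the phi29 figure cannot be converted into a reliable SISPA share. Five million reads meets your target only at 60% Microviridae or less. At 85%, it leaves 750,000, and you would need about 13.3 million. At 90%, you would need 20 million, before quality and host losses.

I would budget for 90%, as a planning allowance, and pencil in 20 million usable reads each. Before finalizing the booking, sequence the 24 libraries shallowly, then set each depth to two million divided by its usable non-Microviridae fraction. Keep five million only for libraries where that fraction reaches 40%.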